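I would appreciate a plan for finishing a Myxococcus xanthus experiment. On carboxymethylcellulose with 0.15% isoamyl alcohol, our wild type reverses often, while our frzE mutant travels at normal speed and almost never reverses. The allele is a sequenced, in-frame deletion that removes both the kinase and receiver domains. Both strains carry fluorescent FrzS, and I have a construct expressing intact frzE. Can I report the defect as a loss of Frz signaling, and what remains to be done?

Yes, loss of signaling is the right reading, and ordinary complementation will finish the job.

Scarce reversals at this dose can mislead when a strain has lost an inhibitor but still has a working kinase. Disabling only the FrzE receiver domain creates that situation. Strong stimulation then nearly stops reversals, probably through excess signal, and it takes a titration and a test for rescue by weakening the pathway to interpret the result. Your deletion removes the kinase domain too. There is no FrzE kinase left to become overactive, so you can proceed with the standard comparison.

1. Introduce intact frzE into the deletion strain, aiming for native expression. Prepare an empty-vector control as well, and confirm that the complemented strain makes the protein.

2. Grow wild type, the deletion, the vector control and the complemented strain under matched conditions. Assay them together at 0.15% isoamyl alcohol. This dose suits your question because frequent wild-type reversals make both loss and recovery easy to see.

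3. Film isolated, moving cells about every 15 seconds for at least 10 minutes each. Record their speeds to document that the mutant remains motile.

4. Accept a reversal only when the change of direction comes with a FrzS pole switch. Pilus-driven cells sometimes jerk backward without changing polarity, and counting those movements would inflate the mutant's rate.

5. Divide verified reversals by tracked time, including the time from cells that never reverse. Repeat with independent cultures and report the variation among them.

If intact frzE restores reversals and the empty vector does not, report that FrzE is required for the normal reversal response. If complementation fails, check expression and look for a second mutation or an effect on neighboring genes. Keep the claim at the level of the whole protein, since that is what you deleted.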